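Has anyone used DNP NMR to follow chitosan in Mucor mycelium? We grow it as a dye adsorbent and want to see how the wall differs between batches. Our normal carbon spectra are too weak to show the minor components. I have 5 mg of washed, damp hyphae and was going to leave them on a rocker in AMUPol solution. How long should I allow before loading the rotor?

Use a mortar instead. Intact hyphae can remain unenhanced however long you rock them, probably because the radical cannot get into their walls. Grind your sample for a full 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). That can mean around thirty times more signal, which justifies the rough treatment.

I can't promise that figure for Mucor, as the evidence is limited. At about 100 K, compare your 99–105 ppm peaks with microwaves on and off. If they barely grow while glycerol does, grind again.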